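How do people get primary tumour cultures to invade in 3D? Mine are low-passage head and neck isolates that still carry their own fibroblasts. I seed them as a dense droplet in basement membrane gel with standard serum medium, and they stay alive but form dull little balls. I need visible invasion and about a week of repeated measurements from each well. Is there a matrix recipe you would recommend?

Change what you feed them, and keep the matrix simple. Many invasion recipes include collagen I, but your resident fibroblasts will be activated by it and haul the gel inward. Expect it to fail at about day five, before your last measurements. Even 0.375 mg/mL is not reliably safe.

Use straight Matrigel at 4 mg/mL. Separately, grow cancer-associated fibroblasts in DMEM/F12 plus 10% fetal bovine serum until they are 80–90% confluent. Spin down their spent medium, filter it at 0.22 µm and blend it half and half with fully supplemented Endothelial Cell Growth Medium 2. That blend is what gets the cells invading. Just cutting the serum is no substitute, because the fibroblasts do not last.

Keep your dense droplet, with 5,000 cells in 5 µL. Placing it on top of the set gel gives quicker, more irregular growth than burying it.

The support for this is mostly qualitative and from one laboratory. Give each isolate a full-length dry run, checking the gel edges and staining for E-cadherin and vimentin to see that both cell types remain.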